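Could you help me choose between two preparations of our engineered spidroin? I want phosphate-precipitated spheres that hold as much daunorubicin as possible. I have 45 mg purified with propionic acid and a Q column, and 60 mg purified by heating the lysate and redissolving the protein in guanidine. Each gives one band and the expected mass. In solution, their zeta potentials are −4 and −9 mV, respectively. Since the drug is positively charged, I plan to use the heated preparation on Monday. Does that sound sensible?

Picking the more negative soluble protein is the usual choice, but it assumes that the ranking survives assembly, and it can flip. Acid-purified silk that has never met guanidine can yield spheres with roughly double the negative zeta potential and over half again the doxorubicin loading, possibly because it packs differently. Support for this is thin, so check it with your spidroin and daunorubicin.

On Monday, match the stock concentrations and mix each with ten volumes of 2 M potassium phosphate, pH 8. Read the washed spheres' zeta potential in 10 mM NaCl, and look for pores by electron microscopy.

Then leave 1 mg of each overnight in 1 ml of 25 µg/ml aqueous daunorubicin, with net-neutral rhodamine B in parallel tubes. Multiply the drop in supernatant concentration by the volume and divide by sphere mass. Let that result choose your preparation. An advantage limited to daunorubicin suggests that charge contributes.

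If the acid stock wins, keep it out of guanidine, which gives smaller, smoother spheres whose charge and loading would need retesting. Check release separately.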